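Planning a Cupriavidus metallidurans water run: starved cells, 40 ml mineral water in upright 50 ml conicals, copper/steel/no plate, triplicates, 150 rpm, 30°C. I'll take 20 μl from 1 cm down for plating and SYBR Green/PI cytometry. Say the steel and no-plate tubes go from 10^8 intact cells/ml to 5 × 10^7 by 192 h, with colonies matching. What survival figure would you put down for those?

SYBR Green/PI cytometry counts cells with intact membranes per millilitre, and plating counts those able to grow. Both come from the same small sample, so it needs to represent the tube.

Could cells have sunk below your pipette tip? Bacteria this size settle at roughly a few millimetres a day in still water. That would matter over eight days on the bench, but even the gentle circulation in a fairly full conical at 150 rpm is far faster, so dispersed cells should stay mixed. Disintegration would only mislead you if you reported intact cells as a fraction of those still detectable. You're comparing with the starting concentration, so lysed cells correctly count as losses.

I'd put down **about 50% survival at 192 h** for both steel and no plate, a drop of 0.3 log, with the spread across your triplicates. The matching colony counts indicate that the remaining intact cells are essentially all culturable, and steel has no apparent effect beyond starvation. That is your baseline for the copper tubes.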